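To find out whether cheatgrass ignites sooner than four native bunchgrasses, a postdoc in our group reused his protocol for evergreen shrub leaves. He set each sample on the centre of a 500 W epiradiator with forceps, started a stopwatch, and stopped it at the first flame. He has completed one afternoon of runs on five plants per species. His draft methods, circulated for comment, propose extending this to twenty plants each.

Move the samples onto a wire mesh about 1 cm above the disc before adding any plants. Thick shrub leaves may withstand contact long enough to be timed, but fine grasses can flare the moment they touch. The stopwatch would then record mainly his reaction time, and quadrupling the sample could simply lend confidence to a false conclusion that invader and natives are alike.

The revised methods should specify 2-mm mesh, 370–400 °C measured there before loading, vertical airflow of 0.1 m/s, and 0.2 g portions cut to 2 cm. Since the resulting delays are only about one to four seconds, video at 25 frames per second should replace the stopwatch.

Instant ignition on contact is only loosely documented, and he can check it by filming dry cheatgrass in both positions. He should settle on a height at which that material shows an unmistakable wait and the dampest bunchgrass still flames, then calculate replication from the variance at that height. Oven-dried subsamples will reveal whether cheatgrass was merely drier when collected.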